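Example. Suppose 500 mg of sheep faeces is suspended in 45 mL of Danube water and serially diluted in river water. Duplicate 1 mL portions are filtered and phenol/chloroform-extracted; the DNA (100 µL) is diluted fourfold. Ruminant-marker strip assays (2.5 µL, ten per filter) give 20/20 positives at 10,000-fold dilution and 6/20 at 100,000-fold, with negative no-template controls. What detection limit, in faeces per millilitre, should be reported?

Let's follow the faeces. We start with 500 mg in 45 mL, or about 11 mg/mL. The 10,000-fold dilution contains 1.1 µg/mL, and the 100,000-fold dilution 0.11 µg/mL. We filter 1 mL, recover DNA equivalent to 400 µL after dilution, and test 2.5 µL. Each reaction therefore represents 1/160 of the filter, or about 7 ng and 0.7 ng of faeces respectively.

We lose some marker during filtration and extraction, but those losses already count towards a whole-method limit, so we needn't correct for them.

Could the river supply marker too? Our no-template controls wouldn't show it, but the same water makes up both dilutions. Six positives in 20 imply roughly 0.36 detectable units per reaction, whereas 95% detection needs about three. Even if all six came from the river, background would supply only about a tenth of that. Conversely, ten times 0.36 predicts about 97% positives, which fits 20/20 well.

We should report about 1.1 µg of sheep faeces per millilitre, the lowest tested concentration detected consistently, for 1 mL filtered and this faecal sample. That corresponds to about 7 ng per reaction. At 0.11 µg/mL, detection was only 30%.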